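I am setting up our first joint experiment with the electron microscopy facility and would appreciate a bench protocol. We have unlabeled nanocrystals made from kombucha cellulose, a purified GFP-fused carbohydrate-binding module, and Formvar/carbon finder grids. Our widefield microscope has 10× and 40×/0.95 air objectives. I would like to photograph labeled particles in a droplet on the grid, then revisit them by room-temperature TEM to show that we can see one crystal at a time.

The step that matters most is embedding the crystals in 1% gelatin before either image. From a plain droplet, they wander and gather into clumps during drying, making your fluorescence map useless. You cannot simply reverse the order, since drying dims GFP and electrons damage the specimen. Gelatin maintains their spacing, position and signal while allowing TEM to show them.

1. Incubate crystals at 0.002 mg/mL with your binding module at 0.05 mg/mL for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin solution, roughly 50 µL to 50 µL. Food-grade material is fine. The crystals are now at 0.001 mg/mL.
3. Keep the tube at 45 °C for 15 minutes, then bring it back to room temperature.
4. Pipette 5 µL onto a grid, wait 2 minutes, and blot away the surplus. Make a blank with gelatin alone too.
5. Go directly to the widefield microscope and use a GFP or FITC filter. Map landmarks at 10× and photograph spots at 40×. Stay inside the openings, since the bars can give background.
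6. Allow the grid to dry and find those locations by TEM. Do not wash or stain it, because added liquid could dislodge the crystals.
7. Verify that groups of nearby spots have the same layout in both images. Let TEM decide which are single crystals, as fluorescence cannot separate objects closer than about 200 nm.

If spots overlap, dilute the crystals. If electron contrast is weak, blot the next grid more thoroughly. Compare dimensions with a separate, negatively stained grid without gelatin, and report sizes from that grid, since crystals may measure longer in gelatin.

Support for this approach is still slim. Residual movement, signal loss and the fraction detected are not established, so inspect your overlays for offsets and for crystals lacking a spot.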